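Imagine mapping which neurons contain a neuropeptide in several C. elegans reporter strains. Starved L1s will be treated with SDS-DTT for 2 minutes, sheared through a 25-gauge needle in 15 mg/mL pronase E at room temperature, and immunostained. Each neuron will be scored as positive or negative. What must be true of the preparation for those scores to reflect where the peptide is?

A neuron stains only if antibody reaches it and it remains in the animal. Digestion must therefore open the cuticle without going much further. A shared time achieves this only if strains open at similar rates, yet anecdotal timings span roughly 7 to 30 minutes. Fragmentation supplies a visible endpoint instead. So pilot matched pellets of each strain, sample every few minutes, and dilute tenfold with egg buffer when fragments and single cells start increasing. Check control staining, and check heads and tails, which occasionally lose cells. Adopt a common time only if the pilots agree.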